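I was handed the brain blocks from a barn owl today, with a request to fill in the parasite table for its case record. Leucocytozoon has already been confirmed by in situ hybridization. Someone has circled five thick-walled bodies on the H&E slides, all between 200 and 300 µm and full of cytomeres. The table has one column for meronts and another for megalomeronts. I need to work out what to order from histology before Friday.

Entering five megalomeronts could turn many ordinary meronts into a few giants and conceal blocked vessels, since each apparent capsule might be a vessel wall. I will order smooth muscle actin staining on adjacent sections, then search each body for a cellular lining, enclosed erythrocytes and vascular branches. Where a labeled wall and that anatomy coincide, I will enter "intravascular meront cluster." For a megalomeront, I need one enlarged host cell with its huge nucleus. Anything else stays undetermined. The criteria are barely tested, so I will check several levels.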